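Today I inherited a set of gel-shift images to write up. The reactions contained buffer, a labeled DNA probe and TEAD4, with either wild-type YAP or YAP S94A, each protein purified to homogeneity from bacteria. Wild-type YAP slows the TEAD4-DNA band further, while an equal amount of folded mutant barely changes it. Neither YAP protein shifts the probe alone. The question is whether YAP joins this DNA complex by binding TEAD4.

These tubes contain only one possible protein partner for YAP. In cells or lysates, S94A can mislead because it also weakens association with SRF, and I would deplete TEAD alongside wild-type YAP before assigning a response to it. With purified components, there is no second partner to lose, so I can read the mutant conventionally.

I will quantify the supershifted fraction in each lane, compare wild type and mutant at matched concentrations, and report that YAP joins this complex through its interaction with TEAD4.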